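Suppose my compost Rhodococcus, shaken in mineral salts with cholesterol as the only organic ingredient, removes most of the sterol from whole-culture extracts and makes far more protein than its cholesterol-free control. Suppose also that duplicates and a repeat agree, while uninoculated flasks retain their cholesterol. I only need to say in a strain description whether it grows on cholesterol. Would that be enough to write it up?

Yes, it would. Delivery becomes a concern when an aerobic actinobacterium appears inactive, since some metabolize cholesterol only with a suitable carrier. Such a negative calls for trying methyl-β-cyclodextrin and tyloxapol, followed by additional organic substrate.

In your case, the strain would already be removing cholesterol and building protein with nothing else to feed on, reproducibly and well beyond its controls. Further delivery conditions could not overturn that answer. Describe the medium, incubation, extraction and controls, and state that the strain grows on cholesterol.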